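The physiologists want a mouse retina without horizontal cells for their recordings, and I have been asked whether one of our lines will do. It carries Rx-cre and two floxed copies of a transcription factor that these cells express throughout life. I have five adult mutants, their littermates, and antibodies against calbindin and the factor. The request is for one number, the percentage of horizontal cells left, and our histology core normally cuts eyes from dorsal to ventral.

First I must find out where the gene is actually gone. Rx-cre can delete completely in nasal retina while leaving patches intact elsewhere. The core's usual cut would miss that side, and escaped cells could make me reject a usable line.

I'll mark each eye before removal, note left or right, and stain wholemounts for the factor. The nasal bias is a qualitative observation from one colony, so my own staining will set the boundaries, before I look at calbindin.

Then I'll count horizontal cells in a central and a peripheral field per quadrant, against the same positions in littermates. Mean density times retinal area gives the total behind the requested percentage, but that includes mosaic tissue, so the nasal figure gets its own column. Any sections must run nasotemporally.

I also need to look for the factor in each leftover cell. If it is present, that cell escaped Cre. If it is absent, horizontal cells can persist without it. Should only nasal retina prove empty, the physiologists will need to record there.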